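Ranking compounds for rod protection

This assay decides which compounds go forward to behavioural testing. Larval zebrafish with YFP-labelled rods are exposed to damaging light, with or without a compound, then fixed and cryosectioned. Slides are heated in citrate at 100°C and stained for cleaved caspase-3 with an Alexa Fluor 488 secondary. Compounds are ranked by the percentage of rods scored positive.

1. Withhold rankings based on green rods, because that signal may be wholly reporter. Boiling can extinguish GFP while YFP and DsRed persist, even through lithium borohydride.
2. Photograph unstained sections before and after heating at the scoring exposure, since survival varies between laboratories. Heated non-transgenic siblings define background.
3. Unless YFP reaches background, restain fresh sections using far-red detection. Otherwise, healthy rods could count as dying and penalise your best compound.
4. Score only signal that vanishes in same-line sections lacking primary, because wild-type controls cannot reveal reporter fluorescence.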